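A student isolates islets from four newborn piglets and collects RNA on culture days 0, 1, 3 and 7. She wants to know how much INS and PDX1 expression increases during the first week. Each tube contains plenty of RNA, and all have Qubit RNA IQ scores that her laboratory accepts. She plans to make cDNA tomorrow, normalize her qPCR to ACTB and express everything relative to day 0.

Run every sample by electrophoresis before making cDNA, whatever its IQ score.

**Question 1. Why are her existing checks insufficient?**

Yield shows only quantity, and IQ can look respectable when RNA is badly broken and amplifies poorly. She should presume days 0 and 1 are degraded, expecting an RNA integrity number (RIN) around 2 to 3, although individual tubes may pass. The probable culprit is RNase from acinar cells, most of which are gone by day 3. INS could thus seem to climb merely because later RNA is more intact.

**Question 2. How should she decide which samples to compare?**

She should note acinar contamination for each harvest and obtain RIN from a TapeStation or Bioanalyzer. A denaturing gel showing crisp, unsmeared 28S and 18S bands is the fallback. Conventionally, 7 or higher is good, 5 to 7 calls for caution, and under 5 is poor. The days she compares need both adequate and similar values.

She then tests her cutoff by plotting raw ACTB Ct against RIN at equal input. With fractional primer efficiency E, a lag of d cycles means (1 + E)^d times less template. At E = 1, four cycles would mean a sixteenfold loss. Dividing by ACTB may not cancel this, because INS and PDX1 need not decay as ACTB does.

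**Question 3. What should she do and report if the early harvests fail?**

She should recollect them or drop them and begin at day 3, provided it passes. If she must keep them, she should use short amplicons and call the results exploratory. She reports each day's RIN and her exclusions, marking integrity as unconfirmed wherever she has only IQ.

IQ's weakness rests on little evidence so far. To learn whether she could ever use it alone, she needs matched IQ, RIN and ACTB Ct values from her own islets, including both intact and ruined RNA.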